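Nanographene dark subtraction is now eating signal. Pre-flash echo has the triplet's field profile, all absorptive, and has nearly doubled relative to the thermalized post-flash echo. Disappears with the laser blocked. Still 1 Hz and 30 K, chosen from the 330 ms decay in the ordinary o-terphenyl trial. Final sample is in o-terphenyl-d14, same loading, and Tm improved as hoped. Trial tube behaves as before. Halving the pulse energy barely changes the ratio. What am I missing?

Most likely the triplet lives longer in the deuterated host, so your pre-flash echo contains more survivors from the previous shot. They have had time to thermalize, hence the absorptive profile, and subtracting them removes real signal.

For a single exponential, the ratio of pre-flash to early thermalized post-flash echo is about exp(−T/τ), where T is the flash interval. Pulse energy cancels, as you found, and so does Tm. At 1 Hz, 330 ms already leaves 5%, and only about 420 ms is needed to make that 9%.

There are three plausible reasons for the change, likeliest first:

1. Host deuteration may have slowed nonradiative decay as well as improving Tm, possibly because C–D vibrations accept the triplet's energy less readily than C–H. Decay rates add, and yours total only 3 per second, so removing about 0.65 per second of loss to the host is enough. That needs only a slower repetition rate.
2. The preparations may differ in residual oxygen, aggregation or crystallinity. If either tube is cloudy, remelt it, quench to a clear glass and compare again. You'd need identically prepared tubes to be sure the isotope is responsible.
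3. The final sample may be colder, although the unchanged trial tube and weak power dependence argue against this. Match the tube positions and settling times.

To check, sit on a strong turning point at 30 K, run at 0.2 Hz and record the echo against delay after flash out to about 3 s. Fit only the thermalized tail, since the early part includes spin-lattice relaxation. That lifetime should predict your 1 Hz ratio, and the pre-flash echo should essentially vanish. If it persists, look for a slower component by following the decay after blocking the laser.

Then space flashes by at least five measured lifetimes. For 420 ms, 0.4 Hz leaves about 0.3%. Divide down the Q-switch or use a shutter, keeping any flashlamps at their design rate so the beam stays stable. Take the background with the laser blocked for several seconds, or rely on phase cycling, since you have no dark echo.

If time is tight, 1 Hz with that background is fine for line positions and hyperfine couplings. Save the slower rate for kinetics and polarization.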